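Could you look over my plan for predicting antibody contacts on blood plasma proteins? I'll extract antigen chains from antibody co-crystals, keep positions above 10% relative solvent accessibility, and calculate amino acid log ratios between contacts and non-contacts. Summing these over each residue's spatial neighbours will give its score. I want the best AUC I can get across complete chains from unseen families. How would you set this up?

Remove the accessibility filter, and let every non-contact residue into the background. Your cutoff can be expected to cost close to 0.1 AUC with propensities alone, and refitting an exposure term leaves some of that loss behind.

Within homology-separated training folds, compute log(contact frequency/background frequency) for each amino acid. Sum these out to a Cα distance of about 22 Å, tapering the weights from 1 to 0.2, and skip sequence smoothing. For a further hundredth or so, subtract a count of neighbours in the half-sphere facing the side chain, with radius and weight tuned on training data.

The loss itself is established, while its cause is less certain. Filtering probably strips out the contrast between surface and core, which whole-chain AUC rewards. Consistent with that, unfiltered scores track exposure, and filtering pushes weight onto the exposure term. But filtering also leaves fewer residues to count, so a noisier table might explain the part that exposure cannot repair. Both explanations lead to the same choice, so train with the buried residues included.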